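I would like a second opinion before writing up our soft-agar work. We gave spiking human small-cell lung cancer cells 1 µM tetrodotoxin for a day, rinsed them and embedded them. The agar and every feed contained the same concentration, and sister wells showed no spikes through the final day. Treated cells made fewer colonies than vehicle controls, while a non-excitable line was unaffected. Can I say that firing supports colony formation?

The tetrodotoxin in your agar and feeds is what matters, because it kept the cells silent while colonies grew. Trouble arises when silenced cells are released into drug-free conditions, where they can become hyperactive and grow more. Yours stayed blocked until counting, so the ordinary reading holds. Divide treated colony counts by their matched vehicle counts, and report that ratio with its uncertainty across independent experiments. Show the activity check and the unaffected non-excitable line beside it. You can then say that firing supports colony formation in this line.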